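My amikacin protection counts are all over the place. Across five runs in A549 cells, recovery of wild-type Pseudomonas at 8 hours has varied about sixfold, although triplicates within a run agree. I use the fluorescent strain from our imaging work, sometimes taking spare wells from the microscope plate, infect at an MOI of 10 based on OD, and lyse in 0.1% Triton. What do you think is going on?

I'd suspect the microscope wells first. Tight triplicates point to something that changes between runs, and time on the stage can alter temperature, pH and evaporation, as well as adding light exposure and any inducer. Sort your five runs by plate source. If they separate, use a dedicated incubator plate.

Next is the real MOI, since OD only approximates viable counts and growth phase affects invasion. Start from a fresh streak, standardize the subculture, plate every inoculum, and count a spare well of A549s at consistent confluence.

Third is host cell loss. By eight hours, wild-type Pseudomonas can detach cells or make them leaky to amikacin, so a stronger infection can yield fewer colonies. Inspect the monolayer before and after washing, and if it thins, shorten the assay or lower the MOI.

Next run, harvest one hour after adding amikacin as well as at eight hours, and normalize to the plated inoculum. Across runs, variable early counts implicate dose or uptake, while variation only at eight hours implicates growth or cell loss. Plate the last wash to confirm killing, and keep the Triton time fixed.

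If the fluorescence is plasmid-borne, count on nonselective agar so plasmid loss can't hide colonies. Should the scatter persist, run the unlabeled parent alongside.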